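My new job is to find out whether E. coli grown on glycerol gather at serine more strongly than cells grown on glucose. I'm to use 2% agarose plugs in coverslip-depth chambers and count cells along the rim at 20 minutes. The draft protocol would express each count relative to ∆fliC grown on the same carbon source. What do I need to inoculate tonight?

Matching the carbon source makes sense, but ∆fliC won't do. Those non-swimmers are absent beside the plug at 20 minutes, precisely where I'll be counting. Their absence is no sign of repulsion, and dividing by it would inflate both scores and could swamp any effect of growth medium. I need reference cells that swim without being drawn in. Tonight I'll inoculate wild type and its ∆tsr derivative in each medium. Tomorrow I'll compare wild type at serine with two baselines per medium: wild type at buffer and ∆tsr at serine.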